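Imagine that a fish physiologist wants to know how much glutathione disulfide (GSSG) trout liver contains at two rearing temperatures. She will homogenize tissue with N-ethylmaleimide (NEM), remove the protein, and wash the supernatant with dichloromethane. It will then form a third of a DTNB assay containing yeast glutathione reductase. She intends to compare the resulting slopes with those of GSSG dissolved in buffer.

How do her readings arise? Reductase recycles glutathione, generating color at a rate proportional to GSSG, so anything that slows cycling resembles less GSSG.

What should she expect from dichloromethane? Her values may be twofold low. It roughly halves the rate with neutralized standards, chloroform and ethyl acetate are worse, and octanol preserves nearly everything. The loss in trout liver is uncertain.

What should she do? She should deproteinize with trichloroacetic acid, extract three times with five volumes of octanol, neutralize, and use identically treated standards, checking spike recovery in liver.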